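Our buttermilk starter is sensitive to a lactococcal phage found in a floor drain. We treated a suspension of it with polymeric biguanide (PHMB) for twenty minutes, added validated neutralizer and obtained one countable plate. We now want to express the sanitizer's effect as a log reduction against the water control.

Each infectious clump yields one plaque, so titer equals survivors per mL divided by average survivors per clump. PHMB can clump undamaged phages even when neutralization works, and groups of ten would mimic one log of kill.

Destroyed phages cannot return, but clumps can separate. Hence, compare dilution-corrected titers from consecutive tenfold dilutions at 2, 10, 20 and 30 minutes. Repeated disagreement between dilutions, or rebounds exceeding control scatter, makes inactivation unquantifiable. Agreement supports only a reduction in plaque-forming units, since clumps may persist. Evidence is limited, so check for intact clusters by electron microscopy.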